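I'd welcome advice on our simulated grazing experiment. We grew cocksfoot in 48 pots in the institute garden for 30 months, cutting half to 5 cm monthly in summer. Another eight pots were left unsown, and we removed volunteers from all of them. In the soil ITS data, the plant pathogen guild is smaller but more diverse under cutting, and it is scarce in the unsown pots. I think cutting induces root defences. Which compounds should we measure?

Find out which fungi produce the difference, and what they infect, before paying for any chemistry. For every variant, take its uncut minus cut mean share and divide by that difference for the entire guild. Check the top contributors' identifications and host records. Garden pots this old often carry moss, and one moss parasite, such as Eocronartium, could account for most of your pattern. Removing volunteers leaves moss intact, and unsown pots differ in shelter and dampness, so neither precaution excludes this.

Next, rerun abundance and diversity with the leading taxon omitted, and with specialists on other hosts omitted. Show these estimates beside the originals. Your diversity gain might just be greater evenness as one fungus recedes.

If the decline involves credible cocksfoot pathogens, even one dominant species, defences are worth pursuing. If it depends on a moss specialist, report that fungus's response and postpone the assays.

Moss is only a suspect, on slender evidence. Score its cover in all 56 pots, compare that with the fungus's abundance, and sequence moss and grass separately.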